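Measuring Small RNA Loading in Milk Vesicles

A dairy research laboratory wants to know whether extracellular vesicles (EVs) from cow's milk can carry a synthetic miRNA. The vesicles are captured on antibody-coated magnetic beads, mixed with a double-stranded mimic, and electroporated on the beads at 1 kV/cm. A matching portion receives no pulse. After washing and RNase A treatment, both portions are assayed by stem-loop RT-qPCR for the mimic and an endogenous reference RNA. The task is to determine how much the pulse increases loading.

The signal from such a sample includes RNA adsorbed to the beads, some of which survives both washing and RNase A. With loaded cargo L and background B, the pulsed-to-unpulsed ratio is roughly (L + B)/B. A large B exaggerates cargo content while making the pulse look ineffective. Extra enzyme helps little and extra washes lose vesicles, so the essential step is to block the beads before they encounter the mimic.

1. Suspend the washed EV-beads in half the final volume of electroporation buffer.
2. Incubate with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature. Leave it in. Stem-loop TaqMan assays tolerate it, but tailing assays need checking.
3. Add the remaining buffer, followed by mimic to 10 ng/µL.
4. Check buffer alone for arcing, then compare 0, 1 and 3 kV/cm with short pulses. In 0.2 cm cuvettes, these require 0, 200 and 600 V. Expect better loading at the highest field.
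5. Transfer promptly into 5 mM EDTA and chill on ice for 45 minutes.
6. Wash once magnetically with 200 µg/mL RNase A in Tris-EDTA. Rotate in fresh solution for 20 minutes at room temperature, then extract and assay.

Enrichment equals E_cargo^ΔCt_cargo / E_reference^ΔCt_reference, where E is the amplification factor per cycle and ΔCt is unpulsed minus pulsed. Both samples must share their blocking and storage conditions. Three days at −20 °C in the RNase solution reduces background further but may cost half the reference RNA, so first compare fresh and frozen portions.

These settings rest on one cell line, bead type and cargo. For milk EVs, verify that blocking lowers the unpulsed signal and that enrichment increases with field. Include EV-free beads normalised to a spike-in, recognising that they overstate adsorption. Finally, test encapsulation with detergent plus nuclease, because pulsing can produce RNase-resistant aggregates.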